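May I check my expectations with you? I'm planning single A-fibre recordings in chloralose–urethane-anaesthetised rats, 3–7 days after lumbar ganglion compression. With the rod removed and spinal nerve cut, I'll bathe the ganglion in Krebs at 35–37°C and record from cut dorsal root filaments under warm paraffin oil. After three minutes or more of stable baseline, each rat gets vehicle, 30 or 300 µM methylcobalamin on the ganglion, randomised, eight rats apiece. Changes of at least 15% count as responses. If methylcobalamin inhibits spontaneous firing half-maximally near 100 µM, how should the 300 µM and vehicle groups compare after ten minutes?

Your electrode counts impulses arriving along a dorsal root fibre. With the spinal nerve cut and the filament disconnected from the cord, sustained firing should arise mainly in or near the compressed ganglion, where you apply the drug. Simple one-site inhibition gives 300/(300 + 100), or 75% of the maximal effect, at 300 µM, and about 23% at 30 µM.

Firing could also fall because the solution change cools the ganglion, the unit deteriorates or a bursting fibre pauses. These could carry an occasional recording past 15%, but imitating the high-dose effect would require a large loss confined to one randomised group. With equally warmed solutions and a stable spike shape, that is unlikely. If the drug were inactive, both groups would show similar scatter around baseline.

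The effect could be reduced if less intact drug reaches the neurons than you intend. Diffusion over roughly 100 µm takes on the order of a minute, though the capsule and deeper tissue slow access. Methylcobalamin is also light-sensitive, so shield the solution and turn off the dissecting lamp during application. You have a reasonable margin, since even a threefold shortfall would leave a half-maximal effect.

After ten minutes, you should therefore see clearly less firing with 300 µM than with vehicle. If the drug can silence these fibres completely and has nearly equilibrated, expect roughly a quarter of baseline firing, against close to 100% with vehicle. A lower maximal effect or slower penetration would leave more, perhaps around half. Most or all of the eight treated rats should meet your 15% criterion, compared with none or perhaps one or two on vehicle. The 30 µM group should lie between them, near enough to the cutoff to give a mixture of responders and non-responders.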